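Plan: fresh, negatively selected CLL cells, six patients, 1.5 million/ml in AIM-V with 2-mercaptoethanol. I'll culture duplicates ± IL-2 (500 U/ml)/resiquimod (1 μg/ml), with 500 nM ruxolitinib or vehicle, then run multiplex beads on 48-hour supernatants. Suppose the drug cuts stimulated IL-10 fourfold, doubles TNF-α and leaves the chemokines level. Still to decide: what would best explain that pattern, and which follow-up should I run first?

The two stimuli use different routes. Resiquimod signals through TLR7 and MyD88 to NF-κB and MAP kinases, which drive TNF-α and many chemokines without requiring JAKs. IL-2 needs JAK1/JAK3 and supports IL-10 production, while IL-10 signals through JAK1/TYK2 and STAT3 to restrain TNF-α. Ruxolitinib at 500 nM should substantially inhibit both cytokine pathways, reducing IL-10 output and the response to whatever IL-10 remains.

Cell loss could lower IL-10, but a fourfold fall would require losing most of the producers, which fits poorly with steady chemokines and doubled TNF-α. Endpoint viability and confirmation that the chemokines lie within the standard curve would cover this. Residual monocytes or T cells could also contribute, particularly since monocytes respond strongly to resiquimod. However, negatively selected CLL preparations are usually very pure, and stimulated CLL cells make both cytokines themselves, so contaminants are an unlikely main explanation.

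The remaining uncertainty is whether TNF-α rises because IL-10 signalling is lost or through a separate JAK-dependent effect. Adding IL-10 back would not distinguish these, because ruxolitinib blocks signalling from its receptor, and rescue would be expected to fail either way.

The best explanation is therefore that ruxolitinib suppresses JAK-dependent IL-10 production and releases an autocrine IL-10/STAT3 brake on TNF-α, while TLR-driven chemokine output continues. The first follow-up should be an IL-10 receptor blocking antibody versus isotype control in stimulated cells, each with and without ruxolitinib. Measure TNF-α at 48 hours, with phospho-STAT3 in parallel wells to verify the blockade. If the explanation holds, the antibody alone should roughly double TNF-α, and ruxolitinib should add little. A clear further rise despite effective blockade would indicate an additional mechanism.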